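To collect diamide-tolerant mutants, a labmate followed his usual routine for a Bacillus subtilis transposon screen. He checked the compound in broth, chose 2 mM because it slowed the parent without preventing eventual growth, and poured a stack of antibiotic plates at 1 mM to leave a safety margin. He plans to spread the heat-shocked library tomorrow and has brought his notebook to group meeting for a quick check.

His margin is probably much too small. Broth cultures seem to outlast diamide by depleting it together, which widely spaced cells on agar cannot readily do. Selection may work near 200 µM, yet give satellites at half that and bare plates at double.

He should set the stack aside and test newly poured agar at 0, 50, 100, 200, 300 and 400 µM, with his intended antibiotic and heat-shocked inoculum. The full screen should wait until he has a concentration at which colonies remain distinct, with no satellites, through 40 hours.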